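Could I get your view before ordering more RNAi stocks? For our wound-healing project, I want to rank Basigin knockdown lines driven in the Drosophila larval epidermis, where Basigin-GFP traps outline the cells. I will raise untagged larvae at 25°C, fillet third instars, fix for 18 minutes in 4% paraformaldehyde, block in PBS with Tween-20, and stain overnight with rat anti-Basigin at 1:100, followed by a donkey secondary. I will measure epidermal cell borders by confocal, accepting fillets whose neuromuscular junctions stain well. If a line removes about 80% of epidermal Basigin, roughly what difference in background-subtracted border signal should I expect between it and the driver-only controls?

Think first about what contributes to a bright border. Some light comes from antibody bound to Basigin, and some from nonspecific binding and the autofluorescent cuticle. Knockdown reduces only the first part. If that dominates after subtraction, removing 80% of the protein removes nearly 80% of the signal. If it supplies only a tenth, the drop is 8%, easily lost in variation between larvae.

So how much specific signal is likely? The GFP traps suggest that Basigin reaches epidermal borders, but GFP reports itself without an antibody having to find it. Your untagged larvae depend entirely on staining. The neuromuscular junction is a generous control, because it packs many folds of Basigin-rich membrane into a small spot on exposed muscle. An epidermal border offers just two closely apposed membranes in a thin sheet, partly beneath that muscle. Junctions could stain beautifully while borders remain undetectable.

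Access may widen this gap. Cuticle covers the apical face, septate junctions tighten the lateral contacts, and fixation crosslinks the crowded proteins there. Tween-20 permeabilises membranes only mildly. Overnight incubation allows ample time to diffuse across a fillet, but extra time will not uncover a masked epitope. Nothing you describe yet shows that this antibody sees epidermal Basigin.

The other details worry me less. Eighteen minutes of fixation is ordinary, and good junction staining shows that both antibodies work. Rearing temperature affects RNAi strength, but your question already assumes 80% depletion. The danger is that an effective line would look ineffective.

Expect little or no reliable difference, because control borders risk staining near background. I consider that more likely than an 80% drop, but it is a judgement and I am only moderately sure. Hold the stock order, and first stain a Basigin-GFP trap with this exact protocol to check that the antibody follows the GFP-marked epidermal borders.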